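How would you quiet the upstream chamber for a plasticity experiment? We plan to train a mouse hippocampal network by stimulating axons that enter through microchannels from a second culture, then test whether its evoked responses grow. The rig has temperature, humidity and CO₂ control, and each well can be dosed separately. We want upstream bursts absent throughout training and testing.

Drift over a long session is most people's worry, but your environmental controls cover its main sources.

Notice instead that you must switch off a source while still using its output line. Any treatment that can stop both is risky when they share fluid, because slight spread cuts the line too.

Your line is the channel axons. The obvious silencer, tetrodotoxin, abolishes most evoked downstream responses at 1 µM upstream, even with counterflow, probably by creeping along the channels. Training pulses would largely fail to arrive, and you might decide that the network can't learn.

Use glutamate receptor antagonists, which spare conduction. Take baseline responses, add CPP and CNQX upstream at 50 µM each, and keep the downstream medium about 2 mm higher. After 20 minutes, confirm that upstream responses have gone and downstream ones remain. If the latter fade, check for antagonist leakage before training, since downstream receptor block could itself prevent plasticity.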